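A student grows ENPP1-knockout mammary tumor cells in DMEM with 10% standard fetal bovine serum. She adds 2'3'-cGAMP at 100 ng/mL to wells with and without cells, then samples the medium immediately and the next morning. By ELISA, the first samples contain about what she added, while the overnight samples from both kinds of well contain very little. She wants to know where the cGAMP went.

**1. When could she expect cGAMP to last overnight in medium containing serum?**

She could expect that with charcoal-stripped serum, which can lack cGAMP-hydrolyzing activity, provided the cells supplied no active ENPP1.

**2. Does that expectation apply to her plate?**

No. She used standard fetal bovine serum, which carries active soluble ENPP1. Knocking out the cells' gene leaves that enzyme untouched.

**3. What should she conclude?**

The usual interpretation is right: the serum degraded the cGAMP. The loss in wells without cells supports this, so she has no reason to doubt her knockout.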